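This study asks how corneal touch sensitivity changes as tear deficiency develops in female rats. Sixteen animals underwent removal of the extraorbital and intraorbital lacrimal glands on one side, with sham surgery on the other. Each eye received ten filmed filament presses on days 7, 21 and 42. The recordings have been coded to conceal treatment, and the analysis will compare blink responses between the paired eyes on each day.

The primary outcome will count only blinks that begin during filament pressure. Recently operated eyes may respond less to pressure but blink often on release, so an any-blink outcome could reverse the apparent effect.

Scorers will mark contact and tip departure. Closures starting between these frames, including those that displace the filament, will count as pressure blinks. New closures within a provisional 0.5 seconds of departure will count as release blinks. This untested window will be finalized on blinded pilot footage.

Applications will be classed as pressure only, release only, both or neither. For each eye and day, we will report the percentage of valid applications with any pressure blink, the percentage with only a release blink, and their sum.

We will verify that sham responses are near 50% and compare blinking with unstimulated windows of matching duration. A lower pressure score with a higher sum will be reported as reduced pressure responses with increased release blinking, without attributing pain. Evidence for this pattern is limited and comes from males, so we will not presume it occurs here.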